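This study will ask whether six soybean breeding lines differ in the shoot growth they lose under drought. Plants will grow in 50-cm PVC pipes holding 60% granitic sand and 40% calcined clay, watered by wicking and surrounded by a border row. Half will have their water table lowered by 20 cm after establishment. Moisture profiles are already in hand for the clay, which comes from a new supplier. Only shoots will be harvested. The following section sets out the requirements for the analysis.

Fit every pipe, borders included, with open-bottomed polyethylene tubing before filling, although no roots will be collected. Soybean in bare PVC can be stunted and shallow-rooted even with ample water, which would compromise the controls on which every estimate depends. Stunted borders would also cast too little shade. This precaution rests on one soybean system, with neither cause nor size established. Sleeves may be dropped only if replicated lined and unlined pipes give comparable shoot mass and rooting depth.

Before the main sowing, grow soybean to maturity in lined columns of the new clay mix. Reject it if plants develop necrotic spots or die early. The moisture profiles cannot reveal either problem.

At harvest, examine rooting depth in a few controls. If they are stunted, investigate the liner and clay, then surface moisture, before interpreting treatment effects.

Once the controls pass, estimate each line's loss as 1 − (mean drought mass / mean control mass). Test differences through the line-by-treatment interaction on log mass, accounting for blocks and shared reservoirs.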